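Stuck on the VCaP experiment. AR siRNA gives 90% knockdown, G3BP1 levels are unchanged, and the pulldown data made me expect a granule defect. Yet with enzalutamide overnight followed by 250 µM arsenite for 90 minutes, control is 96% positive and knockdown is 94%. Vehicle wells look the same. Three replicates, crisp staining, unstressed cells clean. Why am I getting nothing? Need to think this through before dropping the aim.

I'm probably getting nothing because the stress is too strong and I'm fixing too late. Enzalutamide lowers the assembly threshold in AR-positive cells, so about 20 µM arsenite, too little alone, can induce granules. AR knockdown may only delay that response, and above roughly 100 µM, general stress probably overrides its contribution. It's too early to drop the aim.

1. I'll tackle saturation first. My existing images can give granule number, area and the fraction of G3BP1 in granules per cell. The window may differ in VCaP, so I'll give control siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 and 100 µM arsenite for an hour. I want the lowest dose giving clear granules with enzalutamide while each treatment alone stays at background. There I'll compare knockdown and control at 30, 60 and 75 minutes, expecting an early gap that closes, meaning delayed assembly. Partial G3BP1 knockdown can show whether I can detect a modest defect.

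2. AR might affect recovery instead. I'll wash out the arsenite and fix at one, two and four hours to look for faster or slower clearance.

3. Enzalutamide stays in the main comparison, but I need to know AR is active in my medium for it to inhibit. I'll check PSA or FKBP5, using charcoal-stripped serum for 48 hours, then vehicle or 1 to 10 nM DHT overnight, as references.

4. The remaining AR could be enough. VCaP has amplified AR, so 10% is still an appreciable amount, and an siRNA against the ligand-binding region would spare AR-V7. I'll check the target site and blot with an N-terminal antibody. A degrader can't substitute for siRNA, because the AR transcript may be what supports assembly, and most also spare AR-V7. A delay with siRNA but not degrader, with mRNA confirmed to persist, would support that tentative idea.

The dose curve and time course come first, at matched density because AR loss slows VCaP growth. Any shift needs a second siRNA and a phospho-eIF2α blot to distinguish signaling from assembly. I should also repeat the pulldown with RNase, in case the association is bridged by RNA.

If early kinetics and recovery still overlap under enzalutamide plus mild arsenite, I'll drop the granule defect hypothesis and ask whether G3BP1 affects AR function instead.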